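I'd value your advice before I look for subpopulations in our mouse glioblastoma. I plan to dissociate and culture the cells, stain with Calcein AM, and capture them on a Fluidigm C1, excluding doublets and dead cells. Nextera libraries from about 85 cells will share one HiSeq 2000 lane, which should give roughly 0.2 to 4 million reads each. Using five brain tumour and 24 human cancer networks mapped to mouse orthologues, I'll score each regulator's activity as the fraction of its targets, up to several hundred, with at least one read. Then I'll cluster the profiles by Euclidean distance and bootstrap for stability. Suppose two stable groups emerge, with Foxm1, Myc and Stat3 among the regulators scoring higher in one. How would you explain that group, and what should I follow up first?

Before giving that group a biological name, consider what raises your score. A target counts as soon as it has one read, so anything that increases the number of genes detected raises the score of nearly every regulator together. Your depths span twentyfold, and cells will also differ in lysis and reverse transcription efficiency. Detection flattens at high depth, but shallow or poor libraries could still plausibly contain a third to a half fewer genes, as a rough estimate.

That is ample to drive the clustering. Averaging over hundreds of targets reduces random noise while preserving this shared bias, and Euclidean distance accumulates it across all the regulators. A real programme affecting some targets of a few regulators would struggle to compete. Bootstrapping will look reassuring because the same bias is present in every resample.

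Foxm1, Myc and Stat3 do suggest a proliferative or stem-like state, and cycling cells can contain more RNA, so some biology may be mixed in. However, these three would also score higher in any group with better detection. Their appearance is informative only if they rise more than comparable sets of unrelated genes.

My leading explanation is that the higher-scoring group consists of cells with more genes detected, through deeper sequencing or more complex libraries. First, plot group membership and mean regulator score against mapped reads and genes detected, and see whether almost all regulators move in the same direction. Then downsample to a common depth, around 0.2 million reads, and rescore each target set against expression-matched random sets within each cell, since downsampling alone will not equalise capture efficiency. I expect the split to weaken or rearrange substantially. If it survives with selective Foxm1 and Myc enrichment, check cell-cycle phase next, and only then pursue it as a distinct subpopulation.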